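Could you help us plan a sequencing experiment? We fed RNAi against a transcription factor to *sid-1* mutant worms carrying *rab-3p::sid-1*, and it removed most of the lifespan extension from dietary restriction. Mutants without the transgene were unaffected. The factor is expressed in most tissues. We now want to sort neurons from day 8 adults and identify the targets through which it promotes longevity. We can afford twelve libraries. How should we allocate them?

Hold the libraries until you know which cells to sort. "Neuronal" *rab-3* transgenes can turn on in the intestine from about adult day 5, and *rab-3p::sid-1* can permit intestinal RNAi. Your result therefore points to neurons, intestine or both, and sorted neurons might reveal only secondary changes. The transgene-free control cannot settle this, because it lacks the source of the leak.

Leakage may vary by construct, so check yours. Image a *rab-3* reporter on days 1, 5 and 10 beside age-matched nontransgenic worms. Test your strain with *elt-2*, *bli-3* and *unc-112* RNAi for intestine, hypodermis and muscle, alongside RNAi-competent and unrescued animals. Most importantly, measure fluorescent reporter silencing in aged neurons and gut, and repeat the lifespan assay with intestinal knockdown, using *rde-1* mutants rescued by *nhx-2p::rde-1*.

If silencing stays neuronal, or verified gut knockdown leaves longevity intact, sequence six control and six knockdown neuronal samples. If gut knockdown reproduces the effect, sample both tissues, with three replicates per treatment in each.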